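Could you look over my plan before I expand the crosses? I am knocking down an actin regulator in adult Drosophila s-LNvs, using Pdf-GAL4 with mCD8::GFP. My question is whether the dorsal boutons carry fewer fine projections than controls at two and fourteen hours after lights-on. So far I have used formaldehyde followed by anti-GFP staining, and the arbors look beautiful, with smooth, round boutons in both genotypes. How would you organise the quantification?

Those smooth boutons may be a product of the formaldehyde. Living s-LNv boutons carry numerous slender filopodia that disappear on fixation even though the branches keep their shape. Keep your stained material for gross complexity, and count protrusions in unfixed brains as follows.

1. Match reporter copy number and rearing temperature, because both a membrane-targeted label and temperature may affect remodelling.
2. Interleave the genotypes within a narrow window at each time point, spreading collection over several days.
3. Dissect brains singly in physiological saline, sparing the dorsal surface. Leave out fixative, detergent and mountant.
4. Settle each on poly-lysine-coated glass in saline, posterior side facing the lens, with spacers under any coverslip.
5. Collect quick, low-power stacks of native GFP through a water-immersion objective. Finishing within about 15 minutes is a starting guess, so check in a pilot when swelling or count drift begins.
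6. Score blind, reporting filopodia per bouton and per terminal with the brain as the replicate.

Before interpreting a knockdown effect, make sure counts follow neither imaging delay nor GFP brightness.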